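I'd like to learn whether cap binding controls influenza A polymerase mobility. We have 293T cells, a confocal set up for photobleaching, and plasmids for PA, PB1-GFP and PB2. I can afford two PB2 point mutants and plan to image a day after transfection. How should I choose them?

Your mutants will stand in for losing one property, yet an alteration often disturbs several, inflating the apparent importance of the one you intended. Deleting yeast FLO11 to study smooth colonies changes many genes that an equally smooth mutant leaves alone.

Your equivalent risk is detaching the polymerase from slow host proteins, then crediting its faster recovery to lost cap binding.

Avoid relying on F363A. It assembles normally but loses most RNA polymerase II (Pol II) association, which probably helps explain its fourfold faster diffusion. Start with F404A, which retains Pol II and normal mobility, and H357A/E361A, untested for both. Pull down tagged PB1 and compare endogenous Pol II per complex against wild type. Because labs disagree about F404A's defect, confirm that your constructs lack both cap binding and cap-dependent transcription before interpreting an unchanged recovery.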